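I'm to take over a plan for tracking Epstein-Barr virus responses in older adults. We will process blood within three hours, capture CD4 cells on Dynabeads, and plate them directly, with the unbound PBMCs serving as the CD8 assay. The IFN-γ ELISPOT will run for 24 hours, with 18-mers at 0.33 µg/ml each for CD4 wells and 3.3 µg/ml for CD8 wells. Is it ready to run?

Most people would ask about cells deteriorating before plating, but three hours is comfortably short.

What holds my attention is that one fraction keeps its mixed company while the other must work alone. A separation like that tests self-sufficiency as well as responsiveness. If the isolated cells need something from those left behind, the readout falls even though the responders are all there.

In this plan the CD4 cells are alone, while monocytes and B cells go into the other tube. Bead-bound CD4 cells appear to give only about a third as many spots as CD8-depleted PBMCs, possibly because they miss those accessory cells. The figure is tentative, but I could lose weak responses altogether and attribute the shortfall to age.

I couldn't have deduced that the opposite arrangement works, but it does. CD8 cells on beads, given high-dose 18-mers, roughly match CD4-depleted PBMCs without added presenting cells. They probably display the peptides to each other.

So I'll switch to anti-CD8 beads, five to ten per expected CD8 cell, rocked for 20 minutes at 4°C. The unbound cells, cleared again on the magnet, become the CD4 assay. The bound cells, washed twice, become the CD8 assay. The two doses stay as written. Before starting, I'll check that CD8 depletion exceeds 95% and compare bound CD8 cells with CD4-depleted PBMCs in known responders.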